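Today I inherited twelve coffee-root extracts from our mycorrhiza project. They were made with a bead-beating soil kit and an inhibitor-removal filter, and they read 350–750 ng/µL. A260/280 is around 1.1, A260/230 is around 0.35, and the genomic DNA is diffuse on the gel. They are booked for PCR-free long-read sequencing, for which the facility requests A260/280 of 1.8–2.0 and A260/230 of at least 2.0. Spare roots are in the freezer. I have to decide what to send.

My first inclination is to extract again. Is this one of the occasions when that wastes good material?

It would be if I only needed a short mycorrhizal PCR band. Coffee extracts from this sort of kit often amplify despite dreadful ratios, because the template is heavily diluted and a few intact copies of a multicopy target are enough. I would then run a PCR before discarding anything.

These tubes, though, are going into a PCR-free long-read library. That needs a substantial, accurately measured amount of long, clean DNA. I cannot dilute the contaminants away and rely on amplification to recover the signal. Even a bright 300 bp band would not show that the extracts were suitable.

The facility's criteria therefore apply, and these preparations fail them. I will go back to the frozen roots and ask the facility for a gentle extraction and cleanup suited to phenolic-rich tissue. Then I will recheck both ratios, measure the DNA by fluorescence, assess fragment length and submit only the preparations that meet the specification.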